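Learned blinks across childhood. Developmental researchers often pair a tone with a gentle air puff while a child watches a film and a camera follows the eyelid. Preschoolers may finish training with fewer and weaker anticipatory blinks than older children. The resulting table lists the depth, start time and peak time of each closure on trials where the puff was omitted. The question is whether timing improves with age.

The customary analysis averages latencies over all closures exceeding 0.1, but this admits small, randomly timed flickers. They account for more of a weak learner's record, making onset and peak look immature even when learned blinks are punctual.

Instead, plot amplitude against latency by age, looking for scattered shallow closures and a shared range of sizes. Base conclusions for each latency on `latency ~ age_group + amplitude + factor(session) + (1|child) + (1|child:session)`, entering each trial's raw amplitude. Give the unadjusted result too, since adjustment can mask real maturation affecting both size and timing.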